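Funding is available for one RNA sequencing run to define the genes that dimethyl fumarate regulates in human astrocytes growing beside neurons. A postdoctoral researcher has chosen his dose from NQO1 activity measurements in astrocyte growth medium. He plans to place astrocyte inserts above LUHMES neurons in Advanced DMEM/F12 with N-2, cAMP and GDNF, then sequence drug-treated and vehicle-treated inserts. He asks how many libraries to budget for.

**1. Can his existing data set the library count?**

They cannot. His neuronal medium can activate astrocytic Nrf2 so strongly that Keap1-directed drugs give essentially no further NQO1 induction. Even a large run might therefore miss Nrf2 targets.

**2. Which pilot protects the budget?**

He should compare astrocytes alone in growth medium, neuronal medium and Neurobasal/B-27 at the planned density and duration. Each receives vehicle or 40 µM dimethyl fumarate for about 30 hours. From linear-range NQO1 readings, he calculates B = test vehicle / growth-medium vehicle and F = drug / matched vehicle. Elevated B with F around 1 suggests a ceiling. Nrf2 siRNA, unlike control siRNA, should remove the elevation.

**3. What should he do if he finds a ceiling?**

He should switch bases, trying Neurobasal/B-27 first, since omitting cAMP or GDNF does not prevent the rise. He needs B near 1 with F retained. The sparse evidence concerns enzyme activity, and covers Neurobasal/B-27 only in monoculture with 20 mM added KCl. He should therefore verify neuronal differentiation and target mRNA induction in co-culture, then budget from that effect and variance.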